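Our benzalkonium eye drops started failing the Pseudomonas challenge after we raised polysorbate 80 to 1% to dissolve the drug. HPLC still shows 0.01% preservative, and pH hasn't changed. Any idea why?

The polysorbate is almost certainly trapping benzalkonium in micelles. Only the free preservative kills well, but HPLC measures the total. To confirm, challenge drug-free vehicle at the old and new polysorbate levels. If both pass, suspect binding to the dissolved drug.

Find the lowest polysorbate level that keeps the drug dissolved, including in the cold, and add 0.05 to 0.1% disodium EDTA if it's absent, as it particularly helps against Pseudomonas. Screen with counts at 6 and 24 hours before repeating the full challenge.

Raising benzalkonium toward 0.02% may help, but risks more irritation and may not overcome 1% polysorbate. If you need that much surfactant, try a preservative less prone to micellar binding, such as polyquaternium-1, or use preservative-free unit doses.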